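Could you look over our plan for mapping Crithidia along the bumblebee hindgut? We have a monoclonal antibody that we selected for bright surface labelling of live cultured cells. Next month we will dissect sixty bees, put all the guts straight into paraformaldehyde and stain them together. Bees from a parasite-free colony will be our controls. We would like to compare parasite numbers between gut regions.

Before committing those guts, check that your antibody still binds after fixation. Some surface antibodies do not: the malaria antibody 32F71 apparently misses paraformaldehyde-fixed ookinetes altogether. Yours is untested, and parasite-free bees would be blank whether it worked or failed. Split material from bees with microscopically confirmed infections, stain half unfixed and half after your exact fixation, and include uninfected samples. If fixation removes the signal, map parasites in conventionally stained serial sections, or validate unfixed staining or another antibody on infected guts first.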